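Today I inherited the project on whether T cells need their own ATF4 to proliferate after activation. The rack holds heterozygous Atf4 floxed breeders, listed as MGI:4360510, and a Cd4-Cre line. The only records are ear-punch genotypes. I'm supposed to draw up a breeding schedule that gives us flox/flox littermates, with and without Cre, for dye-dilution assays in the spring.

Cre-negative controls are only normal if the insertion leaves the gene working. This one reportedly doesn't: the cassette spoils Atf4's first splice donor, so both groups would already be deficient. With evidence from a single colony, I should verify that here. Before scheduling Cre crosses, I'll sequence the junctions and intercross the heterozygotes. Then I'll induce ATF4 with thapsigargin in homozygous and wild-type T cells and compare background-subtracted, loading-normalized bands. If only the wild types make ATF4, I need a different, validated allele for this project.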